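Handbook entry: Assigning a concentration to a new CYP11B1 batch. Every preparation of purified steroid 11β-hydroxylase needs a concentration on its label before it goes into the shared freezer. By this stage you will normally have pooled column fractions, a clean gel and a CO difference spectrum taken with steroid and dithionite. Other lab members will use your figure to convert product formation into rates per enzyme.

Do not label tubes from that spectrum. Dithionite leaves some CYP11B1 ferric even when substrate is saturating. That fraction cannot bind CO, so concentrations come out low and rates per enzyme high.

1. Dilute two samples to roughly 1 µM. Scan against enzyme-free buffer throughout, since difference spectra conceal unreduced protein.
2. Give one sample 400 µM 11-deoxycorticosterone and confirm a complete shift to about 392 nm. Stock concentration in µM is A393 × dilution / 0.096 for a 1 cm path. This route needs no reduction.
3. Give the other 5 mM Cymal-5 instead of steroid, because this detergent lets wild-type enzyme convert fully. Add dithionite, record a baseline, then bubble CO.
4. Once the 448 nm band is maximal and the 392 nm peak has gone, subtract the baseline. Stock concentration in µM is (ΔA450 − ΔA490) × dilution / 0.091.
5. Compare the answers. If ferric enzyme persists or a 420 nm band grows, prefer step 2, which requires pure protein because it can count inactive heme.

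Leave Cymal-5 out of activity assays, where it might bind like substrate.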